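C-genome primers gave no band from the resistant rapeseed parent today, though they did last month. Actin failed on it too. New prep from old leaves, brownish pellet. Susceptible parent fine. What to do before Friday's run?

The new prep almost certainly contains PCR inhibitors. Old leaves are rich in polyphenols and polysaccharides, a brown pellet suggests oxidised phenolics, and the actin failure means the missing band says nothing about genotype. Degraded or scarce DNA is the other possibility.

Today, run actin on that prep neat and at 1:10 and 1:50. Include the susceptible DNA alone, a water control, and one tube containing susceptible DNA plus the usual volume of the suspect prep. If a dilution works or the mixed tube fails, it's inhibition, and you can use whichever dilution also gives a clean C-genome band. If the mixed tube works but no dilution does, check about 5 µL of the prep on a 0.8% gel. A low smear or an empty lane means you need fresh DNA.

I'd re-extract now anyway, unless you still have last month's tube. Take 50 to 100 mg of the youngest leaf, or side shoots or flower buds if the plant is old, and keep it frozen until it meets the buffer. Use CTAB with 2% PVP and 1% freshly added beta-mercaptoethanol for 30 minutes at 65 °C, extract twice with chloroform, precipitate, and wash twice with 70% ethanol. The pellet should be white or clear. A plant column kit is also fine if you don't overload it. If there's no young tissue, seedlings germinated for three or four days on damp paper work well, time permitting.

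If you're stuck with the brown prep, put it through a cleanup column and add BSA to the PCR at about 0.4 µg/µL to mop up phenolics. Don't trust its NanoDrop concentration, because the contaminants can inflate it.

By Thursday, test both primer pairs on the exact tube you plan to use, at about 10 to 30 ng per reaction, and freeze an aliquot as a future positive control.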